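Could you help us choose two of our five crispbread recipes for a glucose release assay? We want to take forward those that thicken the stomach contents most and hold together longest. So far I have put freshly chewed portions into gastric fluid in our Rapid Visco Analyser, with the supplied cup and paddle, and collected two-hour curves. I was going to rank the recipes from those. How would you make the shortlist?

These curves come from the torque needed to turn the paddle, which represents the digest only if the contents mix. Chewed crispbread starts as a sticky lump in thin liquid, and a smooth cup lets the paddle push it around intact. That can distort both of your selection criteria. The size and direction of the viscosity error are unknown, so I would repeat the runs before choosing.

1. Give the lump something to break against. Attach three 1 × 1 × 50 mm plastic baffles upright on the cup wall, 120° apart, reducing clearance from 1.9 mm to roughly 1 mm. Leave the paddle untrimmed. Make sure it spins freely and the strips hold in warm acid.
2. Try one run and look for material riding on the paddle or jamming it. These settings are not proven optima, so alter speed or baffles if necessary, then use one setup throughout.
3. Have your chewer discard three boluses first, and measure bolus dry matter for every recipe.
4. Divide 3.1 g by that fraction to get the portion. At 0.50, for example, take 6.2 g. Make it up to 12.4 g with water, then dilute 1:1 with gastric fluid, including pepsin and acid for pH 3.
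5. Record every second from the outset for 120 minutes at 37 °C and 120 rpm. Run each recipe three times in random order.
6. Neutralise with bicarbonate and wet-sieve the same day, from about 3 mm down to 0.25 mm, as an independent check on breakdown.

Rank thickness by the final baseline, treating the values as relative. Separately, note when the unsmoothed spikes stop. They probably come from fragments catching at the baffles and may last an hour and a half with cohesive crispbread. Shortlist recipes combining a high baseline with late spikes, but let the assay decide about glucose, since neither measure alone predicts its release.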